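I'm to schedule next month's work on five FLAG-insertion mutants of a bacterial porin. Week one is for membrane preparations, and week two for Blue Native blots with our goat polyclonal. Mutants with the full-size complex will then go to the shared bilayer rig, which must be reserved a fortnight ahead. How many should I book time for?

Everything downstream hangs on one binding reaction, and a target with inaccessible sites would be filtered out as missing. I remember that warm fixation makes proteins beneath a trypanosome's coat unstainable, probably by sealing the coat above them. Adjacent porin subunits might likewise screen whichever epitopes survive the insertion. I'd then withhold working mutants from the very test that could vindicate them.

I'll book for all five, plus wild type and a null. A polyclonal can miss the full complex while plainly showing a smaller species, so week two gets duplicate blots, with anti-FLAG on the second. That antibody can fail too, so each mutant gets at least 100 insertion events over three membranes, and a cellular transport assay, before I call its assembly impaired.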